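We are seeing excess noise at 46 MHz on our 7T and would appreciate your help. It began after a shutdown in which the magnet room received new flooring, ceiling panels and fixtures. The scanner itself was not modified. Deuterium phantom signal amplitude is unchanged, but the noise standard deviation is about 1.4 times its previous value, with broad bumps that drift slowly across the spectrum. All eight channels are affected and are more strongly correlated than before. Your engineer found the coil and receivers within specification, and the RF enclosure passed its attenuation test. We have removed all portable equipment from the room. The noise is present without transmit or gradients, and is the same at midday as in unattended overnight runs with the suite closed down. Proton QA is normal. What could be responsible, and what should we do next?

The likeliest source is electronics in the new fixtures, particularly an LED driver. Switching supplies produce broad, drifting bumps that reach all channels together and can spare the proton frequency. A source inside the room would also go undetected by the enclosure test. Your overnight runs don't clear the lights, because the normal switch may leave their drivers powered.

Please ask facilities to identify the magnet room lighting breaker, which may be in the technical room. Repeat a noise-only phantom scan with lights on, switched off normally, and isolated at the breaker, using the last as your reference. If the bumps repeatably vanish with the breaker off, the lighting is responsible.

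Otherwise, suspect the charger in an emergency light or exit sign, a sensor or a smoke detector, and ask your electrician to isolate the other new circuits. Backup batteries must be disconnected too, as those units keep running without mains. Start with everything off, then restore one item at a time, checking noise level and correlation, and confirm the culprit by switching it off again. Follow your MR safety rules and coordinate any alarm isolation with facilities.

If the lighting breaker cures it, keep it off for scans and calibrations, with facilities' approval and with participant monitoring and safety systems still working. The usual permanent fix is an MRI-rated replacement, or moving the driver outside the enclosure and supplying filtered DC through the penetration panel. Test it at 46 MHz before accepting the work.

If the noise persists with everything off, look for new wiring that bypasses the filters, or ceiling fixings that touch the shield, using an MR-safe pickup loop with a spectrum analyser kept outside. Noise prewhitening should recover some SNR in the meantime.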